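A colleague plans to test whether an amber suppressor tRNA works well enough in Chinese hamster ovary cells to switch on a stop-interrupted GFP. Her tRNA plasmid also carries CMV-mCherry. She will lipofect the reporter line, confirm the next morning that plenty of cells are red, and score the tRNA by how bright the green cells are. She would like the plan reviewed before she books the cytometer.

Both readings could mislead her. In lipofected A549 cells, a Pol II marker on a suppressor tRNA plasmid sharply reduces how many cells show readthrough, yet with CMV, marker counts and responder brightness look normal at 20 hours. Whether hamster cells behave likewise isn't established. She should run the same plasmid without the marker cassette alongside, matching copies and balancing DNA with promoterless filler, and compare the green percentage of all live cells. If her construct falls short, she should first try mCherry on a separate plasmid, and adopt that arrangement if the percentage recovers.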